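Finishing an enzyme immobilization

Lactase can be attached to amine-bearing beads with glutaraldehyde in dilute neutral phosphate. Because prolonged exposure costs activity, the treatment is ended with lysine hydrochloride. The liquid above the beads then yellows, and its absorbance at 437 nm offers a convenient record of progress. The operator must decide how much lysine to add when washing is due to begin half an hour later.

A large excess is an unreliable choice. Every mole of the hydrochloride supplies a mole of chloride, and added salt appears to retard the reaction. At about 15 mM glutaraldehyde, expect the quickest coloration around 50 mM lysine, while 200 mM can trail even 20 mM. High doses eventually converge, so final color conceals the delay.

Determine the dose in bead-free process liquid at the working temperature.

1. Prepare replicates containing 20, 50, 100, 150 and 200 mM lysine hydrochloride, held at the working pH.
2. Prepare 50 mM with 150 mM NaCl alongside. Slowing relative to plain 50 mM indicates a salt contribution.
3. Measure baseline-corrected absorbance at five-minute intervals for 30 minutes, and after one and 24 hours.
4. Divide all readings by the late absorbance common to the high doses to obtain apparent conversion.
5. Adopt the dose giving the greatest conversion when washing is due.

Roughly a quarter may remain unconverted, so the wash is essential. The 50 mM figure has limited support and may shift in saline or porous beads. Since some products are colorless, a direct aldehyde assay takes precedence over color.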